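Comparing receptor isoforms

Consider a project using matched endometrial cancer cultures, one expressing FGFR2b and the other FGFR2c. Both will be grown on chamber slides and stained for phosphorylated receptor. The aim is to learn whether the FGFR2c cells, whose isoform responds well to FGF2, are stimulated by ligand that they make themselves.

A night of serum deprivation could make these cultures look equally quiet. In one FGFR2c endometrial line grown as a monolayer, it markedly reduces both native FGF2 and unstimulated phosphorylation. Recombinant FGF2 remains effective, so a bright control chamber cannot validate a dark test chamber.

Prepare every slide twice, holding one in 10% serum and the other in 0.5% for 16 hours. This local check matters because experience differs between laboratories. Osteosarcoma cells, for example, can release more FGF2 when starved.

On each slide, cross FGF2 (none or 10 ng/mL) with infigratinib (vehicle or 300 nM) for 30 minutes, with 5 µg/mL heparin sulphate in every chamber. Score only the staining that the inhibitor eliminates. Reserve extra chambers, free of added ligand, for FGF2 staining.

Read responsiveness to added FGF2 from the starved slides, since full serum can mask it. If starvation weakens basal staining, compare the isoforms in 10% serum. Then test the ligand's origin in that medium with verified FGF2 knockdown, a non-targeting control and FGF2 add-back.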